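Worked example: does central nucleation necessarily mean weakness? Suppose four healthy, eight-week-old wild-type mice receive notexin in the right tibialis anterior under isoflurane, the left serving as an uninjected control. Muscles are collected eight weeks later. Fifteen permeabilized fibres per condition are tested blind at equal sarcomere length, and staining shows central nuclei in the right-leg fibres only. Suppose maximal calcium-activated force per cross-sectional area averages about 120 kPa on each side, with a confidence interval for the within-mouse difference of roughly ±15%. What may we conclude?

The claim under test is that central nuclei necessarily mean weakness, so I need only a sound counterexample. Eight weeks is enough for substantial recovery after notexin, while central nuclei persist in regenerated mouse fibres, which makes this a sensible place to look.

I wonder first whether regeneration has also changed fibre type, size or the surrounding tissue. Dividing force by area largely handles size, and isolated permeabilized fibres remove most of the influence of fibrosis and muscle architecture. The tibialis anterior is overwhelmingly fast, and differences in specific force among fast subtypes are modest, so a shift is unlikely to conceal a large deficit. Such changes would matter if I wanted the isolated causal effect of nuclear position, but these would still be centrally nucleated fibres producing normal force.

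Then I consider precision. Four mice is a small sample, but the interval describes the within-mouse difference, which is the right comparison. It allows a deficit of up to roughly 18 kPa, so I cannot claim exact equality, although substantial weakness is unsupported.

I would conclude that central nucleation does not necessarily mean appreciable contractile weakness. In otherwise healthy mice, regenerated fibres with central nuclei can produce maximal specific force within about 15% of control. Central nuclei can therefore mark past regeneration without signalling impaired myofilaments. That conclusion does not extend to excitation-contraction coupling, whole-muscle strength or diseased muscle, which were not tested.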